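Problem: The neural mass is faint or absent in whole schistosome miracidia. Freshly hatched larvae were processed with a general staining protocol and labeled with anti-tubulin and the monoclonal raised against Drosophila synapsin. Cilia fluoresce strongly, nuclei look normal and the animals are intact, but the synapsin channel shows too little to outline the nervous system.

Remedy: If your protocol includes Proteinase K, start again with fresh larvae and omit it. Fix for 2 hours in 4% formaldehyde, rinse, and treat with 1% SDS in PBS for 20 minutes before rinsing and blocking. This preparation works in miracidia as well as cercariae. Resist digesting longer to improve penetration, since the enzyme probably destroys the synapsin epitope. Bright cilia offer no reassurance: in cercariae, flame cell cilia survive brief digestion that often eliminates neural tubulin labeling. The loss is unquantified, so confirm the cause by staining matched aliquots with and without enzyme.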